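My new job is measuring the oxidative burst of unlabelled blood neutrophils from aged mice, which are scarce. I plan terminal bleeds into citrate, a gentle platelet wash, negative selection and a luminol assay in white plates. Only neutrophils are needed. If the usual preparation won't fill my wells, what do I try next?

I'd only be counting what the purification lets through. When recovery depends on a cell's attachments or position, plenty can stay in the leftovers. Early rhesus placenta is like that: stop digesting too soon, and the best epithelial cells are thrown out with the tissue.

My leftovers are on the magnet. Mouse neutrophils often bear platelets that washing leaves in place, and recovery suffers, probably because those aggregates get pulled out. I could wrongly blame age.

So I'd pilot platelet depletion, with approval: around 2 µg/g anti-GPIbα intravenously, several hours before bleeding, against isotype controls. CD41 counts should show platelets down over 90%. The gain might approach threefold, though that is loosely established. No effect on assays is reported, but I'd require better output per starting neutrophil, with unchanged CD62L, CD11b and burst.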